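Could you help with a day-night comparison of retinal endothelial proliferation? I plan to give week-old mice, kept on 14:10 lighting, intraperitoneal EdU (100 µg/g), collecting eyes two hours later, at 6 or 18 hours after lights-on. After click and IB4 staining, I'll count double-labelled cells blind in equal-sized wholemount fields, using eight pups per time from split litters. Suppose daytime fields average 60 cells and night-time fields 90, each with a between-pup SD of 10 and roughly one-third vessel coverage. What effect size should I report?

Let's ask what counting EdU cells per field assumes. The method is simplest in cultured monolayers, where each field holds a comparable population and labelled nuclei are easy to assign. A growing retina could break the first assumption, because more vessel means more cells available to label. To explain 90 versus 60, though, we would need about 50% more endothelium at night. We have one-third coverage in both groups, so that explanation fails, and normalising to vessel area leaves the ratio unchanged.

Can we assign the nuclei? At one week the superficial plexus is nearly a flat sheet, which suits the method. IB4 also marks microglia, and dividing pericytes lie against vessels, but these would have to supply some 30 extra cells per field to create the difference. That is unlikely when we count nuclei within vessel profiles at comparable retinal positions.

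Now we do the arithmetic with pups as the unit. The difference is 30 cells, and its standard error is 10 times the square root of 2/8, or 5. With 14 degrees of freedom, the 95% interval is about 19 to 41.

We should report 50% more EdU-positive endothelial cells at 18 hours than at 6 hours after lights-on, a ratio of 1.5 with an approximate 95% interval of 1.3 to 1.75. That is 30 more cells per field, or a Cohen's d of 3. Stating the matched coverage alongside it supports reading this as greater night-time S-phase labelling per unit of vasculature.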